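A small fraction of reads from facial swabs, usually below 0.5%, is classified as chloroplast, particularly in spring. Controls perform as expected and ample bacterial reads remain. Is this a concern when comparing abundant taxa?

No, at that level it isn't a concern. Chloroplasts carry their own 16S gene, which many bacterial primers amplify, and a spring increase on exposed skin fits pollen or other plant material.

Remove reads classified as chloroplast, along with any mitochondrial reads, before calculating relative abundances or rarefying. Filter on the chloroplast label so that you keep true cyanobacteria. The effect will be negligible: removing 0.5% of reads moves a taxon at 40% to about 40.2%. Mention the filtering in your methods and carry on with the comparison.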